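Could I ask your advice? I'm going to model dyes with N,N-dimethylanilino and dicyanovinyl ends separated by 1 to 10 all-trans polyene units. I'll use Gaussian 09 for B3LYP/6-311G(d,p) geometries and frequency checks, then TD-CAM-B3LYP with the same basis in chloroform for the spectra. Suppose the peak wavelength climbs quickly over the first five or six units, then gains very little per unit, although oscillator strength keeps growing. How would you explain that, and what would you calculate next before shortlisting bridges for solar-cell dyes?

I'd read that as the dyes approaching their effective conjugation length, and I'd next calculate charge separation and energy levels, concentrating on bridges of about five to seven units.

At first, each added double bond spreads the excitation appreciably and lowers its energy. But bond-length alternation keeps a polyene's gap finite, and the donor and acceptor couple more weakly as they move apart. The bright transition becomes increasingly a bridge π–π* excitation whose energy levels off. Its transition dipole can still grow as more π electrons contribute, so oscillator strength keeps rising.

Could chloroform be creating the plateau? It would need to cancel a continuing red shift specifically in the longer dyes. I'd expect solvent shifts of roughly a few tenths of an electronvolt, in the same direction throughout and varying smoothly with length. That moves the peaks, but polyenes saturate in vacuum too, so the explanation stands.

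I'd plot excitation energy against inverse length, extract bond-length alternation from your geometries, and use natural transition orbitals and hole–electron distances to see how much charge still reaches the acceptor. Then I'd calculate ground- and excited-state oxidation potentials. For a TiO₂ cell, the excited level should lie above the conduction band, roughly −4.0 eV, and the ground level below the electrolyte couple, roughly −4.8 eV for iodide/triiodide. Shortlist the shortest bridges near the plateau that satisfy both, since further units mainly buy intensity at the cost of flexibility and easier isomerisation.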